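Day 7 is harvest day for dendritic cells grown from mouse marrow, I read, yet one progenitor type has barely begun by then. Its yield peaks in week three, probably because it takes a route through several intermediates.

My other reading concerned antibiotic plates. Resistant E. coli usually form colonies within two days, but under sulfonamides they grow so slowly that the cleared zone still looks empty then. Both routines miss real producers that arrive late.

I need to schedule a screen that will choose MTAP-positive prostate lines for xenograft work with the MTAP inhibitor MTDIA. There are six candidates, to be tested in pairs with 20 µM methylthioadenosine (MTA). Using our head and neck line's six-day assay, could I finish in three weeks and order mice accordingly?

My calendar depends on a duration borrowed from a prompt responder, and such limits make stragglers look incapable. Day 6 is my two-day plate, and the candidates may be the slow colonies. I'd risk rejecting useful models and ordering too few mice.

Prostate lines can appear unaffected at six days but reach nanomolar IC50s by twelve, perhaps after temporarily compensating with more MTAP. I'll allow six weeks, giving each pair at least twelve days with MTA and MTA-only controls. I'll book medium and drug changes every 48 hours, counts and replating every four days, and spare time for IC50s that are still falling. No candidate gets dropped before completing that course.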